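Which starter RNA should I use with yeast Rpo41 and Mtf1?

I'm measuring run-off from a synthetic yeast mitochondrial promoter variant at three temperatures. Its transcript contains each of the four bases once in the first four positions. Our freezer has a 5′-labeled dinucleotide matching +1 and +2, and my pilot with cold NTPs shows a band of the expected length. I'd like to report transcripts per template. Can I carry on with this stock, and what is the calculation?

Yes, carry on with it. The case in which you would abandon a dinucleotide is a start like that of the human light-strand promoter. Three identical bases there let the dimer slide, and it can also take up the fourth nucleotide prematurely and stop. The phosphorylated trimer spanning those identical bases works well, whereas one shifted to finish on the different base does not. Your first four positions all differ, so your dimer has no neighboring register to slide into, and you already see the right product.

Increase the dinucleotide until the yield levels off, making sure plenty remains unused. Take a short time course at each temperature, since the linear window may change, and choose a sampling time that lies within all three windows. Stop the gel before the free dimer runs off the bottom.

After subtracting background, divide the run-off counts by all counts in that lane. Multiply by the total dinucleotide concentration, then divide by the template concentration. Report this as primed transcripts per template, because chains started directly from NTPs carry no label.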